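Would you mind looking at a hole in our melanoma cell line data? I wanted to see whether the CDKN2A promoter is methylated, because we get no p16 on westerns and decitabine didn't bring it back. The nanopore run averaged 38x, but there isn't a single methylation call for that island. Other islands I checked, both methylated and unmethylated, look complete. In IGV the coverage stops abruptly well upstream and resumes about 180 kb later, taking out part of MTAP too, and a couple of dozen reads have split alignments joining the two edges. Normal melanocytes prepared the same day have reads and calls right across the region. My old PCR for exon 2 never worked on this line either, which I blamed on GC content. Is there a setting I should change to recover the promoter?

No setting will recover it, because your cell line almost certainly has a homozygous deletion of CDKN2A. An abrupt 180 kb gap in a 38x genome, with a couple of dozen reads joining its edges, is about as clear as that evidence gets. The melanocytes show that the region sequences and maps normally, and your other islands show that methylation calling worked.

This also explains your earlier results. There is no p16 because the gene is gone, decitabine had nothing to reactivate, and the exon 2 PCR had no template. Deletions at 9p21 are common in melanoma and often extend into MTAP. Report the promoter as deleted, with methylation not assessable, and make sure downstream tables don't turn the missing value into zero.

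To document it, take the breakpoints from the split reads or run a structural variant caller such as Sniffles2, and save an IGV view alongside the melanocytes. If you want independent confirmation, place primers a few hundred bases outside each edge, facing into the deletion and avoiding repeats, then Sanger sequence the product. The melanoma line should give a short junction band and the melanocytes none. Run your exon 2 PCR on both as the reciprocal test, with an unrelated locus as a DNA control.

Check the coordinates against the annotation to see what else is lost. Exon 2 is shared with p14ARF, so its loss disables that protein too, and neighbouring CDKN2B may fall within the gap. The partial MTAP deletion probably abolishes its function, which a western would help confirm. That could be useful, since MTAP loss can sensitise cells to MTA-cooperative PRMT5 inhibitors.

If your aim is to study p16 silencing by methylation, you will need a line that retains the locus. Check copy number and expression in DepMap, then confirm by PCR before starting more decitabine experiments. This line would make a good p16-negative control.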